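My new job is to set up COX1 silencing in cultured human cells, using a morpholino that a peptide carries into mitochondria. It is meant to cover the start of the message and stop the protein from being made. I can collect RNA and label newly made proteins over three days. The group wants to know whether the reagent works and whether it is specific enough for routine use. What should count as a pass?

Most people would look for less protein with unchanged mRNA, as morpholinos normally just obstruct their targets. That standard could make me discard a good reagent. In one human line, blocking COX1 nucleotides 1–19 also removes much of the transcript, and does so quickly. I should be ready for that here.

So I need two separate readouts at 24 hours. Labeling with [35S]methionine under emetine will tell me whether synthesis stops. RT-qPCR on DNase-treated RNA, with primers clear of the binding sites, will give abundance against nuclear and untargeted mitochondrial references. I'll compare the blocker, an internal 181–199 conjugate and peptide alone, keeping Endo-Porter equal. Day three is too late to judge specificity, as other transcripts can start slipping.

None of this identifies why the RNA falls. Labs also get conflicting results with ribosome inhibitors, so I'll try thiamphenicol with and without the blocker before trusting it. An unchanged transcript under the drug wouldn't establish an artifact.

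Continued synthesis means retitrating, and broad RNA loss means checking toxicity and mitochondrial DNA. I'll pass any selective block and report whatever COX1 depletion accompanies it.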